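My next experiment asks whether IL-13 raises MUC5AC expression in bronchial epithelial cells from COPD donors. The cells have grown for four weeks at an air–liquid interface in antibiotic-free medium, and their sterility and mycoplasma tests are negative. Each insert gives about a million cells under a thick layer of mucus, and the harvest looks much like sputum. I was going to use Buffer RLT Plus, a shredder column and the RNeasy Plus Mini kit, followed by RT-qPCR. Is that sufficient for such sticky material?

A hasty judgement would treat this harvest as sputum and add a disruption step that it does not need. Real sputum contains bacteria that probably stay intact in lysis buffer, letting their DNA escape the gDNA eliminator column and inflate the apparent RNA yield. For that material, vortexing for 5 minutes with 0.5 and 1.0 mm ceramic beads before the column releases the DNA for removal.

Your cultures test clean even without antibiotics, so that source of DNA is absent. Mucus makes the lysate viscous, which is exactly what a shredder column is designed to handle.

Follow your original plan. Rinse off the surface mucus in the same way for every insert, lyse the cells in the kit's recommended volume of Buffer RLT Plus, and spin the lysate through the shredder. Pass it through the gDNA eliminator and purify RNA from the flow-through. Measure the concentration, reverse transcribe equal amounts, and include controls without reverse transcriptase for human genomic DNA. Then compare MUC5AC between treated and untreated inserts using validated reference genes.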